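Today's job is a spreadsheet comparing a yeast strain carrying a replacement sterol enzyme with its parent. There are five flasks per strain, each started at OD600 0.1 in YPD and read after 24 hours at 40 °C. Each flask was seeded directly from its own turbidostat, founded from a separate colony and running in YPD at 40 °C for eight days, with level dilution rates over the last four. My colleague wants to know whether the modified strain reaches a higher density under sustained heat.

Can a single day's reading answer this? It can mislead when the inoculum has just come from 30 °C, because a real benefit may not show for the first day or two, possibly while cells use up material made in the cool. In that case I would dilute to 0.1 daily for about a week and compare the settled densities.

These inocula, however, had been dividing at 40 °C for eight days, and their growth was already steady. Anything made at a lower temperature has long since been diluted away, and moving into the flasks involved no temperature shift. I can analyse the readings as they stand.

Each flask traces back to a different colony, so I have five independent values per strain. I'll plot all ten, run a two-sided Welch's t-test, and report the difference in means with its 95% confidence interval. The plot will show whether any lead is shared across the lineages.

I'll describe the outcome as a comparison of 24-hour density at 40 °C, which is what my colleague asked for. No extra culturing is needed.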